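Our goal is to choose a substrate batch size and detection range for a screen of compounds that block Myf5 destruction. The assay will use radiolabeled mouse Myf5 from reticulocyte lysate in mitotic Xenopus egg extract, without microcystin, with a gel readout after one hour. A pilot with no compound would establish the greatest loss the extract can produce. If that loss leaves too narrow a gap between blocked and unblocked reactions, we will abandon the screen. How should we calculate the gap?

Calculate the gap separately for untreated, phosphatase-treated and mock-treated portions of one translation before deciding anything.

To see why, let S(t) be the sum of all Myf5 bands at time t in minutes. The fraction remaining is R = S(60)/S(0). A perfect blocker gives R = 1, so the available gap is W = 1 − R.

Myf5 in mitotic egg extract can be degraded, or it can reach a hyperphosphorylated form that stays stable until the extract removes some phosphates. That form still counts toward S. Untreated Myf5 from reticulocyte lysate reaches it sooner than dephosphorylated Myf5 and is degraded less completely, probably because phosphates acquired during translation leave it less distance to go. Thus R(untreated) exceeds R(treated), and W(untreated) is smaller than W(treated). A pilot using only untreated protein could lead you to reject a workable screen.

Obtain the three values as follows.

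1. Split the translation in three, and keep one portion untreated.
2. Give the second 30 minutes at 37°C with enough agarose-bound alkaline phosphatase to collapse Myf5 to its fastest band. Give the third the same incubation with plain beads.
3. Desalt each on a spin column equilibrated in 20 mM Tris-HCl, pH 7.5.
4. Add 2 µL of each to 18 µL of the same extract at 25°C, and sample from zero to 60 minutes.
5. Run an SDS gel, compute S(t)/S(0), and compare both the rates and W. Repeat to allow for variation among lysates and extracts.

The difference W(mock) − W(untreated) measures heat and handling, while W(treated) − W(mock) isolates the phosphatase effect. If both are zero within experimental scatter, plan around untreated substrate. If the first is not, judge the treatment against the mock. If only the second is not, report both treated and untreated gaps, and assess the screen's feasibility with both in hand.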